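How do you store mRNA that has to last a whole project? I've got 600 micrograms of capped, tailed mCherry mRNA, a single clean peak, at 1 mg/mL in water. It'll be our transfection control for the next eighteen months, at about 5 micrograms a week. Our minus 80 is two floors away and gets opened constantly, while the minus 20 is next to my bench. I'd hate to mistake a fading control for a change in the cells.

Use the minus 80, in single-use aliquots. Door openings matter little in a box at the back, and I wouldn't trust minus 20 for eighteen months.

Keep it at 1 mg/mL in water and make about 100 aliquots of 6 µL in tightly sealing, low-binding, RNase-free tubes. Freeze them on dry ice. To save on stairs, bring four or five over on dry ice each month, provided your minus 20 isn't frost-free. Thaw on ice and discard leftovers.

Put ten aliquots aside as references, ideally in another minus 80, and record the current trace and expression at a nonsaturating dose. If the signal drops, transfect working and reference aliquots side by side. If both are dim, look to the cells or transfection reagent.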